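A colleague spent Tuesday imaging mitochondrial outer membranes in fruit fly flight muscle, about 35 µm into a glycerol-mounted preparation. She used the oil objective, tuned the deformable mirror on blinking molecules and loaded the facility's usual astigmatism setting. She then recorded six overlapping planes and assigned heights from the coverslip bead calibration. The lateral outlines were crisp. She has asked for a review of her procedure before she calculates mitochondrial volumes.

Choose the astigmatism amplitude for the actual imaging depth, and record again. Even glycerol leaves enough mismatch for higher-order spherical aberration to survive mirror tuning at 35 µm. The usual setting then gives overly round spots, which compresses heights and distorts volumes despite crisp outlines. Reprocessing cannot recover axial sensitivity that was never recorded.

To find the amplitude, she should model the point spread function with path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here d is depth, ns and ni are the sample and oil indices, and ρ is normalized pupil radius, with NAρ kept below ns. After refocusing and removing only the mirror's corrected modes, she should raise the simulated astigmatism until the fitted width difference against z matches her bead curve. That amplitude goes on top of the mirror correction.

After drift and focal shift correction, membranes should coincide between planes and enclose hollow interiors. This does not prove absolute size accuracy, so she should also check the z scale against stage steps adjusted for focal shift.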